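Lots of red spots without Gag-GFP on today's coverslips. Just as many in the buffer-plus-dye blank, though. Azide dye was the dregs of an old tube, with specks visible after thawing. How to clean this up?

Those are almost certainly dye aggregates, given the specks and the equally spotty blank. Bin the tube and dissolve fresh azide dye in anhydrous DMSO at 5 to 10 mM. Freeze single-use aliquots dry and dark at −20 °C, and warm them before opening to keep condensation out.

Before use, spin the stock at about 16,000 to 20,000 g for 10 minutes and take from the top. Dilute it while mixing, starting at around 5 to 20 µM in the reaction. If you must use the old tube, warm and sonicate it, spin it, and pass the working dilution through a 0.1 or 0.2 µm filter before adding VLPs. Expect to lose some dye.

Remove free dye afterwards by SEC or desalting. This won't reliably rescue today's sample, because aggregates can elute with the particles, and pelleting brings both down. If that prep is precious, float it through iodixanol.

Image a fresh blank before committing more VLPs, alongside a buffer-only coverslip. Spots on both point to the glass or buffer. If they appear only with dye, lower the concentration or switch to a sulfonated version. If you use copper and they appear only in the full click mix, make fresh ascorbate and premix the copper with a fivefold excess of THPTA.

Today's images can still give a provisional result if you score only GFP-positive spots, rotating one channel by 90 degrees to estimate chance overlap.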